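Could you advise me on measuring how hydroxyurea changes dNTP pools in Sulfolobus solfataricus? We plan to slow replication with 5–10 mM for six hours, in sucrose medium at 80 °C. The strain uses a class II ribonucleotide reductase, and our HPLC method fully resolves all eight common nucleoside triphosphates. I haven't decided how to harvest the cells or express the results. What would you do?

Most people would fear that the large NTP peaks will bury the dNTPs, but your separation already deals with that. I would think more about using a treatment that both reduces demand for a metabolite and kills some of the cells. Survivors can stockpile what they no longer spend, while the dead add bulk with little content, so the culture's average may move opposite to the pools in living cells.

Your reductase may well escape the drug, and a third or more of your cells may die. Values per biomass could then fall and suggest enzyme inhibition. Measured against NTPs, however, expect dATP, dGTP and dTTP to rise about two- to threefold, probably from reduced use, and dCTP to fall by up to half. Treat that as a prediction to test, because the data are sparse and other groups' findings are mixed.

Add earlier times and lower doses, and monitor viability, intact cell number and DNA content. Harvest equal numbers, about 3 × 10¹⁰ cells, by filtration into ice-cold 10% trichloroacetic acid with 15 mM MgCl₂. Quantify all eight peaks and report their absolute amounts.

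If summed NTPs per intact cell hold constant, calculate dNTP/ΣNTP in treated cells divided by dNTP/ΣNTP in controls, for each dNTP. Rising NTPs would depress that figure and falling NTPs would inflate it, so in either event use amounts per intact cell.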